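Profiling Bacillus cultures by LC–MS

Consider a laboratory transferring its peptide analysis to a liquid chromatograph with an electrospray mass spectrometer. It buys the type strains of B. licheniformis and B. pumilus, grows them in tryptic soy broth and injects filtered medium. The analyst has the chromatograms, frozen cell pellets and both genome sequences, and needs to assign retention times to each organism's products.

A hurried report would label the nearest plausible peaks lichenysin and pumilacidin because the genomes encode them. Yet type and laboratory reference strains can carry such clusters without yielding detectable lipopeptide. Changing the instrument does not make genes evidence of production, and a wrong retention time would mislead every later analysis.

Establish retention times with a verified producer of each compound, cultured and extracted beside the type strains. Accept a match only when retention, mass and fragments agree and the medium blank is clear.

Filtered medium is also insufficient for judging absence. Pumilacidins remain largely on cells, whereas filtrates often contain bacillibactin (protonated ion at m/z 883.4), which is too widespread to identify a species. Wash the cells with 50% acetonitrile containing 0.1% trifluoroacetic acid and analyse that extract separately.

For missing compounds, repeat with LB, tryptic soy and glucose–glutamate media over roughly 8–72 hours. If the producers work and protein fingerprints confirm identity, report persistent negatives with the conditions tested. Few strains have been characterised, and a sensitive instrument may reveal traces, so examine additional isolates before generalising.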